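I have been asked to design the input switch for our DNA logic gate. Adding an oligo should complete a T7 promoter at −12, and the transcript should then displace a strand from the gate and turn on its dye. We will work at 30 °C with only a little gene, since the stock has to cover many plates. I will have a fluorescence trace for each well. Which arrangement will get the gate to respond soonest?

Each trace comes from a chain of events: the oligo binds, the polymerase makes RNA, and the RNA displaces a strand. The bound oligo leaves a nick, and its placement affects the transcription step.

My instinct would be to spare the template strand, since it gets copied. That would give me the slow switch. A non-template nick yields less RNA, with displacement typically taking about twice as long, and it remains the slower design at low gene levels.

So I will draw the non-template strand in one piece and make the oligo the missing upstream piece of the template, added equimolar to the gene. I cannot promise a time in minutes, because that depends on our loads.

My first plate will carry our transcript behind each nick and behind an intact promoter, plus wells lacking the oligo, all with one enzyme batch. I will extract onset delay and half-time, since plateaus would hide the difference. If the nicks tie, I will tune gene concentration. The working design gets the template nick.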